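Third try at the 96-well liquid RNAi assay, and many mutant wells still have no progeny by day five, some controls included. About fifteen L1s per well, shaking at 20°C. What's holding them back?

My best bet is that the mutant copes poorly with the liquid culture conditions, since failing control wells can't be blamed on the targeted knockdown. Even N2 often develops more slowly in liquid, and a mildly sick mutant can lose another day or two. Food and aeration are the usual aggravating factors, followed by a problem with the HT115 diet itself.

Look in the failed wells first. Small larvae in cleared wells have starved, so use more bacteria or drop to about ten worms. L4s or young adults with food remaining are simply late, so score on day seven or eight. Stunted, sluggish worms in very dense wells suggest too little oxygen. Keep the volume near 50 µl in flat-bottomed wells, shake at 150 to 200 rpm in a humid box, and avoid airtight seals. If failures cluster at the edges, suspect evaporation and fill the outer wells with buffer. Older adults with no eggs point to a fertility defect, while unhatched eggs indicate embryonic lethality.

Before another full run, set up one empty-vector plate with N2 and the mutant at half, normal and double your usual food, with six or more wells each, and follow it daily. Resuspend the bacteria in complete S medium, checking that it includes 5 µg/ml cholesterol. Use L1s hatched overnight, since some mutants recover badly from longer starvation, and put some of the same batch on OP50 and HT115 agar plates.

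If N2 also fails in liquid, remake the medium and bacterial culture. If the mutant lags on HT115 agar but not OP50, suspect the diet or RNAi additives. Try an outcrossed strain and a second allele on pure HT115, since this food can expose background mutations that even a little OP50 masks. If it lags everywhere, try gentler bleaching and allow more time. If it fails only in liquid at every food level, start with plate-grown L3s or L4s, accepting that you'll miss early larval phenotypes in the parents, or move to 24-well agar plates.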